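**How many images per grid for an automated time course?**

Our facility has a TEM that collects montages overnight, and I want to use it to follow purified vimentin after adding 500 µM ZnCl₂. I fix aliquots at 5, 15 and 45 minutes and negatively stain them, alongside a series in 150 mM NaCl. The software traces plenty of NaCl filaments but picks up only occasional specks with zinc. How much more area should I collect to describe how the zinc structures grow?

**Best answer**

Run the zinc series on glass slides and watch it, unwashed, by differential interference contrast (DIC). Zinc can build bundles vastly larger than single filaments while leaving little on a grid, even after fixation. Poor adsorption or loss during blotting is the likely reason, though neither has been demonstrated. A larger montage would just sample more of the same unrepresentative material.

1. Bring vimentin to 10 µM in 5 mM PIPES, pH 7.0, containing 0.1 mM DTT.
2. On the slide itself, stir 5 µL of 1 mM ZnCl₂ into 5 µL of protein. Make another at 2.5 mM final zinc, where the evidence, from hamster protein, is strongest. Your preparation may need a titration.
3. Apply a coverslip and prevent drying at room temperature. At each time point, scan broadly before magnifying. Expect fibres by about 15 minutes.
4. Run control slides with no added salt, with 150 mM NaCl, and with zinc but no protein. NaCl filaments are too thin to resolve optically, so continue their TEM series, with some zinc grids for comparison.
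5. Centrifuge a parallel reaction for 30 minutes at 100,000 × g and run both fractions on a gel. A substantial pellet alongside bare grids suggests that TEM is missing the assemblies.
6. To verify that the fibres are protein, react vimentin with a tenfold molar excess of FITC for 15 minutes, desalt, and blend 1:4 with unlabelled vimentin. Repeat the slide assembly under a confocal microscope.
7. To detect associated zinc, add 1 mM Zinquin acid to an unlabelled reaction before covering it. Excite near 360 nm and record 450–520 nm.
8. Apply 1 mM TPEN to a 500 µM zinc reaction for 30 minutes. Disordered fibres and dimmer Zinquin argue against irreversible aggregation.

Describe the result as growth on glass, since the surface and mixing may affect shape. It will not reveal internal packing or what happens at the far lower free zinc levels in cells.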